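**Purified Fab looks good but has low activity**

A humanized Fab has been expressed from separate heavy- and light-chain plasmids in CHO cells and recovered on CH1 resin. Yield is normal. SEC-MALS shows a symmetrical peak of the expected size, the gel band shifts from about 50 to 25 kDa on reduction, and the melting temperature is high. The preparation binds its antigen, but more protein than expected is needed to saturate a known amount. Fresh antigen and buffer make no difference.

CH1 capture, SEC-MALS, gels and melting curves give essentially the same results for Fab and for a disulfide-linked dimer of two Fd (VH-CH1) chains. Their agreement cannot show that Fab is even the main component.

**Possible cause:** BiP normally prevents secretion of heavy chain that lacks a partner light chain. Some humanized sequences self-associate and are released anyway, including during co-transfection. The homodimer can be a minor contaminant or a large part of the product, adding protein without the intended binding. How common this is remains uncertain, and CDR3 length or charge cannot exclude it.

**Diagnosis:**

1. Start with intact LC-MS under non-reducing conditions, which tests pairing directly. Work out the expected Fd–light, Fd–Fd and light–light masses, including modifications and a 2 Da loss for each disulfide, and check for every one. Do not accept the presence of light chain in a reduced sample as proof of purity.
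2. Run a transfection that omits light chain, keeping the purification unchanged. Most heavy chains yield little, whereas a susceptible one gives plenty of clean dimer. Keep this as a standard. The result describes the sequence and does not quantify the problem batch.
3. Reduce a portion of that batch, separate the two chains and find the calibrated molar Fd:light ratio, R. Assuming only Fab and homodimer, calculate the dimer fraction as (R−1)/(R+1). For example, R = 3 means that half the protein is dimer.

**Remedy:** Raise the proportion of light-chain plasmid, trying 5:1 over heavy chain first. Purifying on a light-chain ligand is a logical but untested alternative. If the sequence may be altered, changing interface residues in heavy-chain CDR2 or CDR3 can lower dimer severalfold or more, though experience is limited. Confirm any fix with a new intact mass and binding assay.

**Reporting:** While pairing remains unmeasured, record the batch as compatible with Fab, Fd homodimer or a blend of the two.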